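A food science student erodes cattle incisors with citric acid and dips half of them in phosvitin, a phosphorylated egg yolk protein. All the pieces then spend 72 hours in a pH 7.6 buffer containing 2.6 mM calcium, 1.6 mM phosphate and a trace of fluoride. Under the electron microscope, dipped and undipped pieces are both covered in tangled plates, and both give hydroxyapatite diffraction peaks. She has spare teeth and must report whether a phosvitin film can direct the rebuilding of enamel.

**Question 1. Can she report that phosvitin does not work?**

Not yet. Her buffer is strongly supersaturated, so mineral probably formed spontaneously and piled onto every surface. That can conceal even a capable template, and neither trace fluoride nor the aligned enamel underneath ensures order. The diffraction peaks settle nothing, because jumbled hydroxyapatite produces them too. Disorder in all groups points first to the liquid.

**Question 2. How should she repeat the experiment?**

Above all, she should change to a medium that deposits mineral slowly, such as artificial saliva, and allow about six days. She should write down its composition and retain the old buffer only for comparison.

Beforehand, she should hold each liquid at 37 °C for a day without teeth, looking for sediment and tracking extinction at 405 nm. A climb suggests precipitation in the liquid, and a subsequent drop can signal crystallization. If her test medium precipitates, she should reduce calcium, phosphate or pH and check again, since even half strength may be too much.

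Next comes a pilot with bare enamel and a dephosphorylated protein control, to find a medium in which these gain little mineral. She should renew it daily and collect pieces around days three and six. Mineral can convert in a tube within an hour, but rebuilding a surface takes days.

**Question 3. What would justify a positive verdict?**

Cross-sections should reveal aligned crystals continuing from the enamel in the phosvitin group. Nanoindentation should show hardness recovery, (treated − etched)/(sound − etched), well above that of the controls. A thin ordered layer confined to coated pieces calls for longer incubation.

This advice rests on in vitro evidence from one peptide family, and inhibitors in the saliva may matter alongside supersaturation. Running both liquids together will show her whether it carries over to phosvitin.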